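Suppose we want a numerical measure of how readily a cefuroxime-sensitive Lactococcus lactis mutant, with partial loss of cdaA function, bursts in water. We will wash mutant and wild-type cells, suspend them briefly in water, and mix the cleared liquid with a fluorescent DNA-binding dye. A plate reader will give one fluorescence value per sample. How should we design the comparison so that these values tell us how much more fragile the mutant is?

Start with the source of the light. Within the dye's linear range, fluorescence is F = B + kNp, where B is the blank, N is the number of cells, p is the fraction that lyse, and k is the signal per lysed cell.

Subtracting the blank removes B. Dividing by the signal T from an equal, completely lysed sample removes k and N, so p is approximately (F − B) / (T − B).

It is tempting to treat p as a fixed property of the strain, since all the cells end up in the same water. However, p also depends on how they grew. Growth with 0.05-0.2 M NaCl lowers this mutant's later lysis, possibly by reducing turgor, and the protection survives washing.

It follows that salted growth shrinks the quantity we want, p(mutant) − p(wild type). Salting both cultures equally does not cancel the effect, because the mutant's excess lysis is the very thing being reduced. Nor can a better detector recover DNA that was never released. The correction has to be made during growth, which gives this procedure.

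1. Make unsalted glucose-yeast extract broth with 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter.
2. Grow both strains in it at 30°C, unshaken, to an OD600 near 0.5. Treat any salted culture solely as a rescue control.
3. Pellet two 1.5 mL portions of each culture.
4. Wash with 0.1 M K2HPO4, pH 6.5, containing 10 mM MgSO4, then with that buffer diluted tenfold. Keep the washes in case cells lyse early.
5. Suspend one pellet in 100 µL of pure water and centrifuge within 1 minute. Fully disrupt the other in the same volume and clear it.
6. Read equal dilutions with the dye to obtain F and T.
7. Calculate p, and report the difference between the unsalted cultures as the mutant's defect.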